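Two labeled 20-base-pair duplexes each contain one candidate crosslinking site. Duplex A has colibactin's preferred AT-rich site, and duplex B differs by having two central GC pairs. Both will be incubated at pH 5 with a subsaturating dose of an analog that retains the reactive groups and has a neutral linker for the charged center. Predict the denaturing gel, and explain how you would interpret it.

Model answer: A recognition element has been replaced, so its contribution at each site must be considered separately. Removing something that rewards one partner and penalizes another can let the loser overtake the winner.

Here A probably loses an electrostatic attraction, while B is relieved of a clash with guanine amino groups. Anyone using A alone could mistake the analog for an inactive compound.

I would expect a clear crosslink band for B and a faint one for A, the reverse of colibactin's preference. That expectation rests on one analog, and the linker isn't proven to be the sole cause. To check, I would run both duplexes and the singly substituted intermediates with each agent, at matched pH where possible. I would divide crosslinked intensity by crosslinked plus uncrosslinked intensity, compare rankings within each agent, and map adducts in case A reacts on just one strand.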